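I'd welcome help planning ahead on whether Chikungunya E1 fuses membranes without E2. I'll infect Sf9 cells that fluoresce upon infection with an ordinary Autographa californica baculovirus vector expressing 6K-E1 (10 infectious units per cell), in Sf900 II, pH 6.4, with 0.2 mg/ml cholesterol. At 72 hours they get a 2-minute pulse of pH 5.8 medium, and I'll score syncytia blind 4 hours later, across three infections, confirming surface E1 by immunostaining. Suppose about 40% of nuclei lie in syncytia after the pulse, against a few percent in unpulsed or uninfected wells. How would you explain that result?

Consider what one of your Sf9 cells goes through. At ten infectious units per cell it is almost certainly infected, and within the first day it displays the vector's own acid-triggered fusion protein, GP64. Later it makes E1, with 6K supplying the signal for entry into the secretory pathway. Meanwhile, its normally sterol-poor membrane takes up the cholesterol that E1 needs in a target. By 72 hours it carries two fusogens, and neither unpulsed nor uninfected wells distinguish between them.

What matters, then, is how acidic those two minutes are. GP64 generally needs about pH 5.5 or below for substantial cell fusion, whereas alphavirus E1 typically triggers around pH 6. At 5.8, E1 should insert into the neighbouring membrane and refold into trimers while most GP64 remains untriggered. For GP64 to put 40% of nuclei into syncytia, your pulse would probably have to be a few tenths of a unit lower than intended. Residual pH 6.4 medium would push it the other way.

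Could E1 have been spent during the three-day wait without E2 to shield it? Some may misfold or fire early, and surface staining would not necessarily reveal that. However, pH 6.4 is above its main triggering range, fresh protein arrives during late infection, and your unpulsed cells show little fusion. Such losses would also reduce your signal. Once the cell returns to normal medium, four hours is ample for its fusion pores to widen into a visible syncytium.

I would explain your result as low-pH-triggered fusion by E1, without a need for E2 or E3, in cholesterol-supplemented insect cells with 6K present. Measure the pulse medium's pH at working temperature, and include a matched vector lacking E1, with the same cholesterol and pulse, to document the GP64 contribution. I expect it to stay near background at pH 5.8 and fuse strongly near pH 5.0.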